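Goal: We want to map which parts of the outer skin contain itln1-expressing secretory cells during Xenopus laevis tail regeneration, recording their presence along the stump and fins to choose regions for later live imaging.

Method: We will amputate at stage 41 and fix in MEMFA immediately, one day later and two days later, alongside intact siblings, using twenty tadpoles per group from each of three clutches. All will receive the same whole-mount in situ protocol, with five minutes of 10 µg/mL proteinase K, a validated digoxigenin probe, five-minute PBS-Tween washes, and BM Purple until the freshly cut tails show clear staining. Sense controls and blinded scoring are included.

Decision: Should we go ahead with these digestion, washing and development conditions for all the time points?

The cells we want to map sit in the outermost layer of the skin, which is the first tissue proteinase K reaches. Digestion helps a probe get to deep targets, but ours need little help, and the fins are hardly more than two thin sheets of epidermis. A short, standard exposure of five minutes at 10 µg/mL should therefore give ample access while preserving fixed skin.

When would one protocol for all groups mislead us? It would if the route to the stained cells changed during the experiment. A buried structure such as the notochord is open to reagents just after amputation and enclosed again once the wound heals, so fading stain there could simply mean poorer penetration. Nothing we intend to score is buried. The outer skin of the stump and fins is equally exposed on all three days and in intact siblings, and the covering that seals the wound is itself at the surface.

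That also makes it reasonable to use five-minute washes and to time development by the freshly cut tails, particularly as we are recording presence rather than measuring transcript levels. The planned sense controls and blinded scoring take care of background and our own expectations. We will go ahead with the digestion, washing and development conditions as written for all the time points.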